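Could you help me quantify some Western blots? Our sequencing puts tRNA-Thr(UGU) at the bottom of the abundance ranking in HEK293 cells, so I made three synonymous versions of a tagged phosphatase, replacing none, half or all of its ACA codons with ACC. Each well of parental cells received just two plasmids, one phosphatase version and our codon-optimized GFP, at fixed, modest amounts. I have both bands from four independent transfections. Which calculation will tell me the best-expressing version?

Divide each phosphatase band by the GFP band in the same lane, as you normally would.

That calculation becomes misleading when you overexpress a scarce tRNA. Extra tRNA-Thr(UGU) can lift optimized GFP in these cells even with hardly any matching codons, and the ratio then hides part of the target's gain. Your wells received only the phosphatase and GFP plasmids. You changed codons within the target and added no tRNA, so that source of bias is absent, and GFP provides a useful correction for delivery.

1. Choose unsaturated exposures and subtract local background from each band.
2. Calculate R = phosphatase/GFP for every lane.
3. Within each transfection, divide each recoded version's R by the R of the unchanged gene.
4. Plot all four replicate values with their geometric mean, and compare versions using log ratios matched by transfection.

Choose the version with the highest reproducible ratio. Describe the result as protein output, because synonymous changes can affect mRNA abundance as well as translation.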